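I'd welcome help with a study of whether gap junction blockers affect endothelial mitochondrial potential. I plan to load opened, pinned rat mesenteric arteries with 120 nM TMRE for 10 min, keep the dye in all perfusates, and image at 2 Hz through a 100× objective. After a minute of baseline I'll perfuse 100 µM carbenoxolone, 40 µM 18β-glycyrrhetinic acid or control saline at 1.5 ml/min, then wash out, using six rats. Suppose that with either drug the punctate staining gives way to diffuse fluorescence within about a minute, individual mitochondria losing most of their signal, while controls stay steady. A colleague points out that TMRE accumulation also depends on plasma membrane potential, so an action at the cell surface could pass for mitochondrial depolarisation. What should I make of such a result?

Your colleague is right that TMRE accumulates in two steps, first across the plasma membrane into the cytosol and then across the inner mitochondrial membrane into the matrix. Each step concentrates it roughly tenfold per 60 mV, so depolarising the cell surface can dim mitochondria. The question is whether it could produce the pattern you describe.

If only the plasma membrane depolarised, dye would leave the cytosol for the bath, and the mitochondria would follow as they re-equilibrated. Both compartments would fade, but the ratio between them, which is set by mitochondrial potential, would be largely preserved. You would see dimmer puncta on a dimmer background, usually developing over several minutes, because the large mitochondrial store has to drain across the cell surface. Surface hyperpolarisation would brighten both compartments and likewise leave the puncta distinct.

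In your result, the puncta lose most of their signal within about a minute while fluorescence spreads through the cell. That is a collapse of the gradient between matrix and cytosol, as expected when mitochondria release dye faster than it can leave the cell. A surface effect could occur alongside this, but would not account for it. The steady controls also argue against bleaching, light damage or flow as the cause, and keeping TMRE in every perfusate excludes simple dye washout.

To quantify the change, follow the background-subtracted ratio of mitochondrial fluorescence to that of a mitochondria-free region, such as the nucleus, in the same cells. Report its fall, time course and any recovery on washout, treating the six rats as your replicates.

You should conclude that, at these concentrations, both carbenoxolone and 18β-glycyrrhetinic acid rapidly and substantially depolarise endothelial mitochondria.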